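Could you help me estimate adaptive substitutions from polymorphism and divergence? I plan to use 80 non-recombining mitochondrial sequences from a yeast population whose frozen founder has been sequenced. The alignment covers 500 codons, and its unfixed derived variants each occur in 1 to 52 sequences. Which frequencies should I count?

Most people would worry about mistaking ancestral alleles for derived ones, but your founder settles that.

Any window discards data, and can skew an answer if the discards are unusual. Washing fat from a lipid extract with hexane, for instance, also removes some ceramides while sparing phospholipids. In non-recombining genes, variants above 75% record sweeps dragging weakly harmful mutations toward fixation, so cutting them tends to inflate adaptation.

That requires something above the cut. Your commonest variant reaches 52 of 80, or 65%, so raising the ceiling would change nothing.

Use the usual 15–75%, meaning 12 to 60 copies. Multiply synonymous divergence by the window's non-synonymous count, divide by its synonymous count plus one, and subtract the result from non-synonymous divergence.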